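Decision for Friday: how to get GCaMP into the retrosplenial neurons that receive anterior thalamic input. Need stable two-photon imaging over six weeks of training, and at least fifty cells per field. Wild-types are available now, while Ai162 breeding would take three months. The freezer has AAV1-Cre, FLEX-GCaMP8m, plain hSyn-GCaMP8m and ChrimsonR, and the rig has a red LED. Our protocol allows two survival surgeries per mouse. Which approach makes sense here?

I'd use plain hSyn-GCaMP8m and identify recipients by stimulating thalamic axons with ChrimsonR. AAV1-Cre gives uncertain yield and can also label corticothalamic cells retrogradely, which Ai162 wouldn't fix.

1. Inject about 100 nL of ChrimsonR (check it's Cre-independent) into anterior thalamus.
2. In the same surgery, inject three retrosplenial sites with 100 nL GCaMP each, around 2e12 vg/mL to limit overexpression. Fit the window and headplate, leaving one surgery spare.
3. After four weeks, map short-latency responses to 5 to 10 ms red pulses, gating the PMT and masking the eyes. Include a no-opsin control.

Pilot two mice to check you get fifty responders per field, and call them thalamus-driven, since some responses will be polysynaptic. If you need anatomical tagging, use AAV1-Cre with FLEX-GCaMP8m and image layer 2/3, above the corticothalamic cells, accepting sparser fields. Retrograde contamination varies by pathway, so check that tagged cells follow the thalamic terminals, allowing for apical dendrites, rather than the layers backfilled by CTB from thalamus.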